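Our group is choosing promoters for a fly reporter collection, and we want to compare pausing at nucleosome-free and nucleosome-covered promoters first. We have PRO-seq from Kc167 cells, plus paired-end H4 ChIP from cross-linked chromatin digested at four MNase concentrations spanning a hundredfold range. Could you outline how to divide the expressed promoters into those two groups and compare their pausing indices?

A quick split on ordinary nucleosome coverage would put occupied promoters in your free group and distort the pausing comparison. Fragile nucleosomes yield short fragments even at the lowest dose, and intact particles drown these out in all-size tracks.

Build the groups from two size classes, under 140 bp and 140–200 bp, scaling each to counts per million of its own total in each digest. Call ordinary nucleosomes from the longer class pooled across doses. Call fragile candidates from the lightest digest's short class, requiring five or more fragments and either no ordinary nucleosome overlap or a fourfold excess over that digest's normalized longer class. Retain those whose short signal falls steeply with dose after correcting for GC content.

Now label the 200 bp upstream of each start site as fragile, stably occupied or without a detected particle. Compare pausing across all three groups at matched expression. Interpret the last group cautiously, especially if short fragment count × 170 / mappable genome size is near or below 1.3 in the lightest digest.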